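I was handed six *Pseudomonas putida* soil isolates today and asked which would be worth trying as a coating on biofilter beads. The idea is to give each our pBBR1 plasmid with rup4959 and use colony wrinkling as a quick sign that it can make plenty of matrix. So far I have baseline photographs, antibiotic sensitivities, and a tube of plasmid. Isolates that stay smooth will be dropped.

That tube makes electroporation tempting, but it reportedly rearranged these constructs when conjugation didn't. I could discard a good isolate whose plasmid kept its resistance and lost its cyclase activity. The evidence is one lab's observation, but mating is cheap.

I'll filter-mate each isolate with an *E. coli* donor and a pRK600 helper, then inspect at least 50 exconjugants after 48 hours at 30°C. Before dropping anything smooth, I'll compare its plasmid with the stock by digestion, cure it, mate the plasmid back in, and look at 50 more.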